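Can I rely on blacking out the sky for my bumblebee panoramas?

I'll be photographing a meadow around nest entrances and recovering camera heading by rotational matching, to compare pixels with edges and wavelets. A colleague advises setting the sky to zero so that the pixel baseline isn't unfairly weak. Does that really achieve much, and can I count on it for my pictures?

It achieves a lot in level, unobstructed simulated tussock views, moving greyscale from roughly worst to tying edges and beating wavelets at 1°/px. For a real meadow, let a quick check pick the version.

Inspect your mask, then take a few dozen known-heading views, displaced enough for some to fail. Compare raw pixels, zeroed sky and sky filled with mean terrain intensity, treating both images in each pair alike. Publish raw and adjusted scores, and make whichever fails least the baseline that edges and wavelets must beat at equal resolution and conditions.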